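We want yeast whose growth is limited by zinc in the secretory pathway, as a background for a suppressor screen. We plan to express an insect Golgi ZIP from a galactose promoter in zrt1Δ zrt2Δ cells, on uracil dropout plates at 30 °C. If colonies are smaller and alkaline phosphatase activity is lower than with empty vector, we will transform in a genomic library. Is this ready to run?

Your way of emptying one compartment also fills another. Whenever something is relocated within a cell, harm can arise at either end, and showing that the source is depleted doesn't show that depletion limits growth.

Here the zinc leaving the Golgi enters the cytosol. That sounds welcome in an uptake mutant, yet an ER/Golgi ZIP can slow even this strain, apparently through cytosolic excess, while phosphatase activity falls as well. The evidence rests on one transporter, but if yours is similar, you would meet both criteria and then screen for suppressors of the wrong stress.

Before using the library, spot the ZIP and vector strains on galactose with and without 20 µM TPEN, a chelator that enters cells. Reduce the dose if the vector strain struggles. Look for better growth of the ZIP strain itself, since inhibiting the control also narrows the gap. Such rescue would be consistent with zinc transport into the cytosol, and would argue against your premise. With spare plates, try 3 mM ZnCl₂, where improvement would suggest depletion, although worsening alone could just be two stresses adding up. Hold the screen until you have read the TPEN plates.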